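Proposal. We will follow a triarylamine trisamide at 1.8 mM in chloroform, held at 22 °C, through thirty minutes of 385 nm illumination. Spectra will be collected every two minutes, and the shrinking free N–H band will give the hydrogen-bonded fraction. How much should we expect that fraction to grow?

Review. You are giving one meaning to a signal that responds to several things, so the other contributions will swell your answer. Microscopists face this with a stain for unpolymerised actin that also binds mitochondria, probably making the centre of a neuron's growing tip seem richer in free actin than it is.

Your band responds to photo-oxidation as well as bonding. The calculated fraction could climb by tens of points with little structural change, because a few percent of radical cations alters the spectra of far more molecules, apparently by mixed-valence association.

Present every irradiated point as an upper bound, and don't subtract the radical fraction. New absorption at 3200 and 1566 cm⁻¹ indicates oxidised species. To claim assembly, require growth at 3290 and 1655 cm⁻¹ beyond an equally aged dark sample, supported by prompt scattering.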